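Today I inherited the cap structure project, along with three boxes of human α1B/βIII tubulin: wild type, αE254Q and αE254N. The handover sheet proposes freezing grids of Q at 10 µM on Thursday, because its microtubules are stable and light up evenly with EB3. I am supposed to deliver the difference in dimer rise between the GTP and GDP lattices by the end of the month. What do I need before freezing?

I must first blend the mutants, using 2 µM Q and 8 µM N with 1 mM GTP. Even EB3 coating does not prove fidelity. Q alone curves, elongates and nucleates too fast, and should give me roughly 0.8 Å of expansion where the best mimic gives 1.7 Å.

I will scan 5–30% Q for wild-type growth speed, then use nucleation, persistence length and protofilament counts as independent tests. Only then will I freeze grids, leaving out EB3 because it changes the spacing. Thursday may have to slip.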